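When does seeing a structure tell you that it works? In ageing fruit flies with flight defects, a membrane stain often shows nerve branches as long as ever, or longer. Staining for synaptic proteins reveals that the connections on those branches are deteriorating.

In the freshwater animal Hydra, cells take in fluid through cups of actin. Gadolinium makes the cups more plentiful, but the tally of dye-filled vesicles shows no clear rise, and the reason remains unsettled. Each example has an easily seen feature that leaves a further requirement untested.

Exercise.

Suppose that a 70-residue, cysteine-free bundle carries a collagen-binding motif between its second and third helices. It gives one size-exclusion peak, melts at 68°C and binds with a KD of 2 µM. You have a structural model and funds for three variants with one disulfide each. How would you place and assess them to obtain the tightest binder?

Solution. The peak and melting temperature describe overall form, which can be normal even when the precise arrangement needed for work is missing. They correspond to the branches and cups, while a correctly held motif corresponds to synapses and vesicles. Since apparent KD equals intrinsic KD divided by the binding-competent fraction, equating that fraction with the folded fraction can hide much of the room for improvement. You might then search only around the motif.

Yet a far-off scaffold disulfide can give more than tenfold tighter binding and outperform local ones, probably by correcting splayed or shifted helices. This rests on little evidence, so it justifies a broad search.

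Look throughout the model for interhelical pairs with Cβ separations of 3.5–4.5 Å and χ3 near ±90°, preserving collagen contacts. Choose one joining the far ends of helices two and three, one near the graft junctions, and one tying the motif to helix one. Exclude covalent dimers, titrate every variant alongside the parent, and select by affinity and off-rate.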